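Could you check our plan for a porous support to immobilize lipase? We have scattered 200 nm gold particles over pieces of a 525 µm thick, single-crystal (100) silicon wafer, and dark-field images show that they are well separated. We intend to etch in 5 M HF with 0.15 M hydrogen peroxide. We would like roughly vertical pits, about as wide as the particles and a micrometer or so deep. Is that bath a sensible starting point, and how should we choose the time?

Yes, start with that bath. Its molar ratio, [HF]/([HF] + [H2O2]), is 5/5.15, or about 0.97, which meets the usual guideline of more than 0.7 for straight pores.

That guideline becomes insufficient when the silicon is a film only 12–18 nm thick on buried oxide. There the downward path is blocked, and peroxide near your level can send large gold particles sideways to cut long, narrow slits. Your pieces are solid silicon for 525 µm, so the gold will have silicon beneath it throughout the etch. You have no reason to adopt the much lower peroxide used for such films.

Prepare the solution fresh and etch a few spare pieces for different times, such as 1, 3 and 10 minutes. Follow your full HF procedure, because skin contact can be lethal. Rinse, dry and cleave the pieces, then measure pit depth and direction in SEM cross sections. Expect openings close to the particle size, with gold at the bottom. Plot depth against time and read off the time for one micrometer.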